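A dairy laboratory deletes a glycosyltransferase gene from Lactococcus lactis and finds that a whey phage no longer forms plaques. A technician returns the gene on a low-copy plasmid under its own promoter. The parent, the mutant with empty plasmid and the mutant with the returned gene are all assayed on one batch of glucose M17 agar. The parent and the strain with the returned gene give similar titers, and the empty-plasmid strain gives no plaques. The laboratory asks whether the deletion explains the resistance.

**Question 1. When can restored plaques be wrongly credited to a polysaccharide gene?**

This can happen when a sugar is added to induce the gene. The sugar itself may reverse the defect, even without a known bypass or a measurable return of bulk polysaccharide. Rescue seen only on induction then needs comparison with the empty-vector mutant given the same sugar.

**Question 2. Does that concern apply to these lawns?**

It does not. The gene runs from its own promoter, so nothing was added to induce it. The agar contains glucose, but every strain receives the same amount, and the mutant lacking the gene is resistant on it. A difference in sugar supply cannot explain the recovery.

**Question 3. How should the laboratory finish the analysis?**

It should calculate efficiency of plating as usual, dividing each strain's titer by the parent's. The complemented strain is near one, and the empty-plasmid strain is reported as below the detection limit. The gene complements, and its loss explains resistance on this medium. No redesign is needed.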